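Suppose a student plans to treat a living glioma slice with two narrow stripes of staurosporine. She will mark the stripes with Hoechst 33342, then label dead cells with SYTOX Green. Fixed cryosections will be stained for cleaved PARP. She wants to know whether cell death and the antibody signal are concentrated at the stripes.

Both dyes enter living tissue whose fixed sections will later meet buffer.

**Why does that matter?** Hydration spreads both to every nucleus, so the finished slide cannot reveal the stripes or which cells took up SYTOX Green in culture.

**When should she record each dye?** She should image SYTOX Green in the intact, washed slice, and Hoechst in dry, unmounted sections before immunostaining.

**How does she locate the stripes afterward?** Matching tissue outlines is workable, though of unproven accuracy. She should align that way and score cleaved PARP at the dry bands' centers.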